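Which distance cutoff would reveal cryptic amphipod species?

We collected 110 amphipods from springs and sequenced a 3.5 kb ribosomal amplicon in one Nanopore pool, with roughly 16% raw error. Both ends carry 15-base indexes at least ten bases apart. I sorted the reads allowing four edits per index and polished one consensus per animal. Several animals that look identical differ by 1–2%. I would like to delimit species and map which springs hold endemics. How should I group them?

First, sort the reads again, requiring both indexes with at most two edits each. Despite wide index spacing, four edits can mix noisy reads between animals, and polishing does not reliably fix that. Consensus error can climb from tenths of a percent to a couple of percent, enough to mimic your cryptic species. Require 30 filtered reads per animal, and sequence more to reach 100 or beyond. Subsample deep bins against independent references to see where accuracy levels off, since pipelines vary. Then rebuild the sequences and delimit species using the differences that survive.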